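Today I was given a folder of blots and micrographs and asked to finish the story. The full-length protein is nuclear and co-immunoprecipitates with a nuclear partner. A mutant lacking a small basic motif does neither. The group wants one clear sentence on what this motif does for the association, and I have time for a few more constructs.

Restoring the co-IP with a borrowed import signal would not earn that sentence. Even placed far away, it might replace my motif in binding, although that explanation is untested. Provided the motif is a classical monopartite signal, I will instead alter just the third residue of its four-residue core, where importin is most forgiving. I will try alanine and a gentler change, add no signal, confirm nuclear localization, and blot beside wild type and the deletion. If a nuclear mutant loses the partner, the motif matters beyond import. Otherwise, the question stays open.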